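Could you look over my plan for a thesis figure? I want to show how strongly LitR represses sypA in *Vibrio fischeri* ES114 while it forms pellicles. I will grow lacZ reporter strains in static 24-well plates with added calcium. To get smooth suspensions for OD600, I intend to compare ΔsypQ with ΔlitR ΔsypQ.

Add wild type and ΔlitR with sypQ intact to those same plates. Sharing the deletion does not cancel its influence: losing LitR roughly doubles this reporter without sypQ, yet barely raises it in intact cells.

Calculate the mutant-to-control ratio in each background across biological replicates. If they disagree, report both, since stickiness could distort the intact reading. As a proposed way to settle it, harvest entire wells, including film and wall growth, lyse mechanically, and measure activity per total protein. Put the intact value in your figure once recovery, lysis and normalisation are verified.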